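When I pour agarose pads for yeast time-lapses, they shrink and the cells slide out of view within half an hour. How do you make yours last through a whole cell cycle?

Your pads are almost certainly drying out, so make them thicker and seal them in.

- Cast 2% agarose in synthetic complete medium between slides with 1 mm spacers, and cut pads about 1 cm square.
- Add 1 to 2 µl of cells and let the liquid absorb before covering, since a wet film lets them slide.
- Keep a spacer around the pad, leave an air pocket for oxygen, and seal every edge with VALAP (equal parts Vaseline, lanolin and paraffin).
- Equilibrate on the microscope at 30°C for 15 minutes.

That should last several hours, especially if you image near the centre and put spare agarose in the chamber for humidity. If cells still wander, use a glass-bottomed dish coated with 1 mg/ml concanavalin A and cover them with medium.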